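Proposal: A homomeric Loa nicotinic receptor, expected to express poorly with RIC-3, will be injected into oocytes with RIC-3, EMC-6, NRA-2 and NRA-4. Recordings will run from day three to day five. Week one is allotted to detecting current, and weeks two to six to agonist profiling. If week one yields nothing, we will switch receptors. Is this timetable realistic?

Review: Slow expression would ordinarily concern me, but recording through day five allows for it.

However, the decision to continue hangs on one untested combination of supporting factors. Such factors can subtract from each other's effects, conceivably by unbalancing assembly or overloading translation. Your three supplements could thus reduce a detectable current to almost nothing, triggering the switch and forfeiting five weeks of work on a usable receptor.

Helpers that rescue individually can fail collectively, so the timetable must let each be judged separately. In week one, compare receptor plus RIC-3 with three groups adding only EMC-6, only NRA-2 or only NRA-4, beside a positive control. Allow 12 to 15 oocytes each, with 12.5 ng of every cRNA in 50 nL. In week two, confirm the strongest group in a new batch, or try pairs if none responds. Use week three to add second helpers, adopting one only if it improves on the best single supplement. Schedule profiling from week four.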